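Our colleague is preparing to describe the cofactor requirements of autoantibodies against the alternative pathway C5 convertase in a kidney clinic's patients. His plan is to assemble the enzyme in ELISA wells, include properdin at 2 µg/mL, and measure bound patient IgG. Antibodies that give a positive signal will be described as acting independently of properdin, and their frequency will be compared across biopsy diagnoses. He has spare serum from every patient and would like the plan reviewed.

An antibody can give a positive binding signal with a cofactor present and still be inactive in serum containing that cofactor. Among C3 nephritic factors, most sera that stabilize convertase only under properdin blockade remain ELISA-positive at 2 µg/mL properdin, which reduces their binding only partly. Whole-serum functional assays miss them. C5 convertase antibodies might or might not follow suit, and he should find out before comparing diagnoses.

First, he should select a few sera that bind with properdin present and mix each 1:1 with normal serum.

Second, he should measure convertase stabilization in a two-step rabbit erythrocyte hemolytic assay with and without Salp20, a properdin inhibitor. The C3NeF procedure offers a starting point: use 6.25 µg/mL of undiluted serum, and score at 30 and 40 minutes without inhibitor and at 50 and 60 minutes with it. He will need to confirm that his readout reflects C5 convertase stability and that these times suit it.

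Third, he should express results relative to pooled normal serum treated the same way. Each condition's cutoff is the healthy donor mean plus three standard deviations, after removing outliers, since healthy people can carry stabilizing activity.

Fourth, he should call activity in both conditions independent, activity only without Salp20 dependent, and activity only with Salp20 inhibited. A single inhibited serum is enough to abandon the ELISA rule.

For support, he can repeat the ELISA at zero and 0.5–4 µg/mL properdin, subtract the C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. A decline alone is uninformative about subtype among C3NeFs, where independent antibodies also lose binding, though less steeply. His curves should be judged against his own functionally typed samples.

I would approve the ELISA as a binding screen and require paired functional results for every patient entering the comparison of cofactor requirements.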